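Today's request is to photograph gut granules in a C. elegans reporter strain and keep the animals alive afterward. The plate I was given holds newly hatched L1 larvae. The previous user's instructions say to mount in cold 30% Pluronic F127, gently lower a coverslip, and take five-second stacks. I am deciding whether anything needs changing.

Adults would need more than this. They move roughly 120 µm per five seconds in gel, and about 24 µm with 40 µm spacers. They reach 1–2 µm only when 30 µm spacers flatten them to about half their diameter, which they tolerate briefly. But these are larvae, which the gel alone holds, so I will follow the instructions without beads. I will mount within two minutes, let the gel set, image for under ten minutes, and recover them in buffer. Since labs' results vary, I will confirm stillness with a short time-lapse.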